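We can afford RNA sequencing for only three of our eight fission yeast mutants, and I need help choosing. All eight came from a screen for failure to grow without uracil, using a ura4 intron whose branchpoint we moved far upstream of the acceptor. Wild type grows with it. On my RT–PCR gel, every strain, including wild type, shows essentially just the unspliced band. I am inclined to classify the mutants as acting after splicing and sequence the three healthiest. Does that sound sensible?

That classification could discard your best splicing mutants. With no clear spliced band in wild type, the gel cannot show a loss. Colonies need less product than a visible band does, so a good screening reporter can be too weak for RT–PCR.

Before spending the budget, find a stronger reporter. Try branchpoint-to-acceptor distances of 12, 16 and 21 nucleotides beside your original, without creating a closer acceptor. Compare wild type and mutants by RT–PCR, growth without uracil and 5-fluoroorotic acid sensitivity. Choose a construct that gives an obvious spliced band in wild type and reveals reductions in mutants, even if they all grow with it. Keep the most efficient construct on each gel to confirm detection.

Then rank the mutants by exon-junction qPCR, validating the primer on intron-containing and intronless plasmids. With near-perfect efficiency, calculate 2^(Ct reference − Ct spliced), using another transcript from the same plasmid as reference. Prioritize mutants that reproducibly lose spliced RNA while retaining unspliced RNA. Your original reporter remains the one to use for plates.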